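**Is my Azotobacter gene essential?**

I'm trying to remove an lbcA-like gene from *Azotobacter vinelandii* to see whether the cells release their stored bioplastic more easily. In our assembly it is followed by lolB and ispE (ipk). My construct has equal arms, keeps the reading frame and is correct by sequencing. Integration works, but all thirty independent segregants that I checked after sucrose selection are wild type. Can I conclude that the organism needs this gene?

Counterselection shows you only the alleles that cells survive, and an allele can kill through its neighbors. You would ideally expect about half mutants. Finding none among n independent segregants gives a 95% upper bound near 3/n, or about 10% here. Something is probably working against your allele, but it need not be loss of the target protein.

Both lolB and ipk are expected to be essential. An in-frame deletion can deprive them of an internal promoter or destabilize their transcript. In the related *Pseudomonas aeruginosa*, the gene in this position is refractory to in-frame deletion, yet replaceable by a gentamicin cassette in the operon's direction only. I would proceed as follows.

1. Check for disruptions of this locus in closer relatives, and confirm that your strain is sensitive to gentamicin.
2. Reuse your arms, inserting aacC1 so that it reads toward lolB.
3. Include its promoter and make sure that no terminator follows it. This rules out omega cassettes.
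4. Leave the lolB ribosome-binding site and start codon intact, even if they lie inside the target.
5. Counterselect with gentamicin present to eliminate wild-type revertants.
6. Confirm loss of the vector, since single crossovers are resistant too. Also use primers inside the target, because *Azotobacter* can carry many chromosome copies and every intact gene must be gone.
7. Keep the cassette in the finished strain, which may rely on that promoter.
8. Compare downstream transcripts with wild type, and accept an effect on polymer release only if the target alone reverses it in trans.

The precedent is qualitative and limited to one strain. Promoter rescue has not been demonstrated, and applying it to your species is an inference. You can test the idea by supplying lolB and ipk from another site and repeating your original deletion. You can also try both cassette orientations, since recovery of just one points to effects on the neighbors.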